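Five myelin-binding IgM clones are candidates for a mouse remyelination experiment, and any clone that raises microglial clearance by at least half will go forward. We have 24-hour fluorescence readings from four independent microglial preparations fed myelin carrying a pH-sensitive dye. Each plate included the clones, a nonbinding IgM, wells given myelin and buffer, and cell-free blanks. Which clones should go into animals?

Each reading arises from background plus basal uptake, scaled by whatever the added antibody does. After subtracting blanks, write the buffer signal as V, a clone's signal as T = aV, and the nonbinding IgM's signal as C = bV.

Your selection rule concerns a, but dividing by the control gives T/C = a/b. These agree only if b = 1, and control IgM can depress 24-hour uptake. If b were 0.6, a clone that did nothing would score about 1.7 and go into mice. A shared control preserves the clones' order, but changes which ones clear your threshold.

Therefore calculate T/V, C/V and T/C within each preparation. Average their logarithms, form 95% t intervals and exponentiate. Advance a clone only if T/V reaches 1.5 with its interval wholly above 1. For specificity, also require the T/C interval to exceed 1. Report all three ratios, even if no clone qualifies.

Evidence for suppression rests on one control product in one laboratory, so estimate b from your own C/V.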